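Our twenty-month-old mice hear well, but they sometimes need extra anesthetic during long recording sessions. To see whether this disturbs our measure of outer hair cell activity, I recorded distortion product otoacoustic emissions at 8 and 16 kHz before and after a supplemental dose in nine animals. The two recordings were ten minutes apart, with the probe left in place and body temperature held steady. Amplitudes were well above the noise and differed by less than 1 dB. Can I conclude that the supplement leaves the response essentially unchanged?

These emissions arise when outer hair cells respond nonlinearly to two tones, sending additional tones back to the ear canal. Over months of aging, stable amplitudes can conceal extensive cell loss. Your recordings are ten minutes apart in the same ear, however, so both draw on the same cell population, and the usual paired analysis applies.

Subtract each mouse's first amplitude from its second, then calculate the mean difference and confidence interval at each frequency. If the intervals fall within your normal repeatability limits, report no appreciable effect at the time and levels tested.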